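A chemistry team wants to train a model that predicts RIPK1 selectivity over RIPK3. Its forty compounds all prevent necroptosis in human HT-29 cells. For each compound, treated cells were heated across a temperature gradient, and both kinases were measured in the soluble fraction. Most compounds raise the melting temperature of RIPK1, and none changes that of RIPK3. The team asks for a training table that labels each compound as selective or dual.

The labeling rule follows from how the signal arises. A band measures protein that stays soluble after heating, so binding registers only if it detectably changes that amount.

Let s be the probability that a true binder produces a shift, and p the prior probability of binding. Assuming nonbinders give no shift, Bayes' rule gives

P(bound | no shift) = p(1 − s)/(1 − ps).

As s approaches zero, this returns p, and nothing has been learned. Nothing here establishes a high s for RIPK3. Even GSK′872, an established binder, leaves endogenous human and mouse RIPK3 overlapping with vehicle. That observation rests on limited blotting, and other ligands may differ, but these curves cannot justify “selective” labels.

The labels must come from assays that detect the reference. Melt recombinant human RIPK3 kinase domain with SYPRO Orange, diluting compounds threefold from 30 µM alongside 30 µM GSK′872, and calculate ΔTm = Tm(compound) − Tm(vehicle). Confirm by ADP-detection kinase assay. Provided GSK′872 responds in both, label RIPK1 binders dual if they shift and inhibit RIPK3, and probably selective if they do neither. Leave discordant compounds unlabeled.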